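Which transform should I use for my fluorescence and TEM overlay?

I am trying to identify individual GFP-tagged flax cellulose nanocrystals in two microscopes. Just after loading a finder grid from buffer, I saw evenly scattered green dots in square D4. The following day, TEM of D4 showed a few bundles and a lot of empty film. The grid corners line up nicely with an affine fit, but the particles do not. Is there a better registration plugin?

No plugin will recover those pairs. Scattered dots turning into bundles suggests that the crystals were swept together as the buffer evaporated. Each moved separately, so fitting corners or fiducials tells you nothing about where it went. Photographing an already dry grid is a poor escape because GFP becomes much fainter.

Make a fresh grid with gelatin as a support. At about 1%, it stops the rods from drifting together, keeps the tag bright, and still lets you see them by TEM.

Combine your labeled crystals at 0.002 mg/mL with the same mass of 2% gelatin. After 15 minutes at 45 °C, cool to room temperature, leave 5 µL on the grid for 2 minutes, and blot. Take the fluorescence pictures without delay. Once dry, the grid goes into the TEM as it is, because staining or rinsing could set things moving again.

The method has had little validation, so test it on your flax by looking for the same constellations in both images. Run a crystal-free gelatin grid as well to check the background.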